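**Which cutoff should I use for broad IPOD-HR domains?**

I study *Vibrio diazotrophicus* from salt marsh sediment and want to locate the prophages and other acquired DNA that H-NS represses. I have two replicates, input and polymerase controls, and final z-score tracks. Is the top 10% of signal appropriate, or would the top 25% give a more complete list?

**Best answer:** The usual approach keeps only high scores, so either cutoff misses silencer-bound DNA that is depleted from the interphase. In *V. cholerae*, AT-rich acquired regions overlapping H-NS often run negative, whereas positive domains are GC-richer and enriched for metabolism.

Search in both directions. Make 256 bp and 512 bp smoothed tracks. Seed wherever the latter's median over at least 1,024 bp tops the former's 90th percentile, and extend until the median falls below threshold or the signal crosses zero. Then negate the scores, recompute the percentile, and repeat, keeping two lists.

Accept a negative domain only if IPOD versus input shows it before polymerase subtraction, which can manufacture dips at active genes. Also require low transcription, replicate agreement, and adequate unique input coverage.

Before any composition filter, test both lists for AT content, mobile elements, and known binding by shuffling intervals of the same lengths. The negative list is your better H-NS bet. That expectation rests mostly on cross-strain ChIP-seq overlap, so confirm it with your own binding or deletion data.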